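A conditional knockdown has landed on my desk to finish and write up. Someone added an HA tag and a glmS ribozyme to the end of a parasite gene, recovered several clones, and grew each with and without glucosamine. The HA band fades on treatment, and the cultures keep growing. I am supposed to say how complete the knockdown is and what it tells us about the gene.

The band fades, but from what starting level? The edit itself could have raised or lowered expression, so untreated clones cannot stand in for wild type. I will grow the unmodified parent alongside them, with and without glucosamine, compare growth, and probe stage-matched samples with an antibody against the native protein.

After correcting for loading, I will multiply the baseline (untreated clone over untreated parent) by the fraction remaining (treated clone over untreated clone). A product near one would mean these parasites never ran short, and I would need stronger depletion.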